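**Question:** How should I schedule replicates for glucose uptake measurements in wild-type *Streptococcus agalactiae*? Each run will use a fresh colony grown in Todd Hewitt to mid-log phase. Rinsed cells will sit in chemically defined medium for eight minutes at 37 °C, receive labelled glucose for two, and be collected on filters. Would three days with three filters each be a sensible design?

**Best answer:** Conditioning cells in a leaner medium before measuring them raises the question of whether the replicates remain genetically alike. Variants that thrive there can take over, with different winners in different tubes. With this organism, one to three overnights in defined medium can enrich mutants of FabT, the repressor of fatty acid synthesis.

Such enrichment needs generations, though. Your cells spend ten minutes in that medium, less than one doubling, so a rare mutant has no time to become common.

Your schedule is fine. Run one independent culture each day, normalise uptake to cell density, and average its three filters. Report the mean and spread of the daily values, with n = 3.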